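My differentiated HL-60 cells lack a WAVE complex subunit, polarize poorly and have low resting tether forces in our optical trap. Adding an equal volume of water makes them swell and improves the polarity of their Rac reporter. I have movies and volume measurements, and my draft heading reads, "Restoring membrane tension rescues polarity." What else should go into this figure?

The figure needs tether forces after swelling, because neither larger cells nor better polarity shows that tension rose. Area scales as volume to the two-thirds power, so even doubled volume demands only about 60% more surface. Neutrophils store roughly 100% extra, apparently released with little resistance. Expect force to stay about where it was, however low it started.

Pull tethers from the same cells before dilution and when polarity improves, alongside an isotonic sham. Choose the smallest meaningful increase beforehand, and gather enough pairs for your confidence interval to distinguish it from no change. Check the trap's sensitivity by inhibiting Arp2/3 in wild-type cells. At constant bending rigidity, the squared force ratio gives the apparent tension ratio.

Other laboratories report mixed outcomes, so your line needs this direct test. If force holds steady, write "Hypotonic swelling improves polarity," and acknowledge that small or fleeting rises remain possible. Then try isotonic confinement to help separate shape or curvature from osmotic side effects.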